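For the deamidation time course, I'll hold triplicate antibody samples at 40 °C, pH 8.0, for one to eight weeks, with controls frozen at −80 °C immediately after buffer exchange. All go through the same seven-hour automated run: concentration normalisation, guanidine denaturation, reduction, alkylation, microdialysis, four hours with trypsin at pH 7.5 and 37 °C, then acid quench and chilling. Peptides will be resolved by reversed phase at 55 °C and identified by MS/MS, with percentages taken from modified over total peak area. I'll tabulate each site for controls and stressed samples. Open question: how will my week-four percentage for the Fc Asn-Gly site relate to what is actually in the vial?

The final percentage combines deamidation present before stress, that formed in the vial, and that added during preparation. The last is real, because Asn-Gly reacts faster once unfolded and digested. Four hours at pH 7.5 and 37 °C might add roughly one to a few percent, after which acid and chilling largely stop the reaction. By comparison, four weeks at pH 8.0 and 40 °C should convert roughly tens of percent at the exposed Fc site in the PENNY peptide. Preparation is unlikely to rival that, and the frozen controls put an upper bound on it. The more protected Asn-Gly in the CH2 domain would be proportionally more affected.

Losses matter only if they discriminate between forms. Microdialysis precedes digestion and retains both, while succinimide largely hydrolyses and is counted as deamidated. The Asp and isoAsp peptides should ionise similarly to the parent, provided both peaks are summed and neighbouring asparagines are assigned separately.

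The week-four value should therefore be close to the vial's true level, probably high by a few percentage points at most. With stressed and control fractions S and C, (S − C)/(1 − C) estimates the fraction of initially intact sites converted during storage.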